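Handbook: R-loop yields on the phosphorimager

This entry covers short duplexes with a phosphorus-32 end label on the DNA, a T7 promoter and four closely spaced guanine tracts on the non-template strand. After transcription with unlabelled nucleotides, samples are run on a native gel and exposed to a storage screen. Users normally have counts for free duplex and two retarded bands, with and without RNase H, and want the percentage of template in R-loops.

1. Take the yield from the untreated sample: 100 × (counts in both R-loop bands) / (counts in the whole lane). Subtracting the treated lane discards real product, because the lower R-loop holds a DNA G-quadruplex and can partly withstand mild digestion. Shorter loops worsen the loss, whatever the detector.
2. Substitute 1 mM ITP and 4 mM GMP for GTP. Inosine weakens hybrids, so both bands should go. Exclude any that stay, pending further evidence.
3. Transcribe separately with 7-deaza-GTP and GMP in place of GTP. Only the upper band should go, since its quadruplex needs RNA guanines.
4. Load untranscribed DNA cooled from 95 °C at 1 °C per minute in 100 mM KCl and 40% PEG-200. This locates quadruplex-only DNA, just above duplex, so that you can leave it out of the R-loop counts.
5. Follow digestion over time at 25 °C and 37 °C beside that marker. Findings on resistance vary between laboratories, so each template and enzyme needs its own check.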